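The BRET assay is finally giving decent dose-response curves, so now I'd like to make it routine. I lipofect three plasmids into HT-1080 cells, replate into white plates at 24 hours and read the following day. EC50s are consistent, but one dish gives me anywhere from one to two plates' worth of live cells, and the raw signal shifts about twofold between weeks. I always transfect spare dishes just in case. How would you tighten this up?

I'd start with the cells going into the transfection, since variable density and lipid toxicity are the likeliest reasons for the uneven yield. With consistent EC50s, the assay itself sounds healthy, and a twofold shift in raw signal matters little if the basal BRET ratio and response window hold.

Put the cultures on a fixed splitting schedule, never let them reach confluence, and use a limited passage range from one frozen bank. Seed by count at the same time before each transfection. Around 1.5 to 2 million per 10 cm dish is a reasonable start, adjusted to give 70 to 80% confluence the next day. HT-1080 cells grow quickly, so small differences add up.

Next, make one large premix of the three plasmids and freeze single-use aliquots. Fix the complexing time, then compare your current dose with 75% and 50% of both DNA and lipid, with and without a medium change at five hours. Keep the gentlest condition that preserves the window. At replating, count live cells and seed a fixed number, say 25,000 per well of a 96-well plate. Use freshly diluted substrate and keep the temperature and delay before reading constant, since both affect raw counts.

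For a few runs, log confluence, floaters, viable yield and donor counts, with an untransfected dish alongside. If its yield varies too, look at seeding, growth or incomplete detachment. If only the transfected yield varies, look at the complexes. Put vehicle and a reference agonist on every plate and set acceptance limits from your good runs. Keep one spare dish until yields settle, pooling it with the others before plating.

If transfected dishes still lose cells, try the pan-caspase inhibitor Q-VD-OPh, unless your pathway involves caspases. Lipofection can trigger apoptosis, and in some lines blocking it raises both survival and the fraction expressing. Compare 10, 30 and 100 µM with matched DMSO, added 20 minutes before the complexes and kept in through medium changes and replating. Rescued cells may signal differently, so adopt the lowest dose that restores yield only if basal ratio, window and EC50 hold.

For regular use, the biggest gain may be to transfect a large batch, pool it at 24 hours and freeze it in one-plate aliquots. Check a thawed vial against fresh cells for EC50 and window. If they match, you can drop weekly transfections altogether. A stable line is only worth the effort if you'll use the same three constructs for many months.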